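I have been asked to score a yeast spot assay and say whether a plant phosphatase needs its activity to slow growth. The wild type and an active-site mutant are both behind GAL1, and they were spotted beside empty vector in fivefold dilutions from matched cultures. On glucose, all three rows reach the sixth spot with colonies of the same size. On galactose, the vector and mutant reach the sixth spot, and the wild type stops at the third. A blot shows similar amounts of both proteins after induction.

Can I take the galactose plate at face value? It misleads when an enzyme is so potent that even a weakened mutant blocks growth once induced. The real difference may then appear on glucose, where leaky expression inhibits only the wild type. Here, though, the wild type matches the vector on glucose, and the induced mutant grows freely, so nothing is being masked. I will score galactose as usual. Three fivefold steps give roughly a 125-fold difference, and since the mutant protein is made, I will report that the result supports catalytic dependence.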